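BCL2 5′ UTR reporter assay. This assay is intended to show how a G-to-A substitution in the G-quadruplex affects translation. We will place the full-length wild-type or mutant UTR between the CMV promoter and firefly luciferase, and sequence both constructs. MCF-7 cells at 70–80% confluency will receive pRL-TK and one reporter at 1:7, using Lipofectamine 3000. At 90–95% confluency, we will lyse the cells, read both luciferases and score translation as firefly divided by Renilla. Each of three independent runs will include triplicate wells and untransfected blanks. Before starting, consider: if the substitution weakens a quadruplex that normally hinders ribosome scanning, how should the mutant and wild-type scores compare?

The mutant should give a higher firefly-to-Renilla score than the wild type. The size of the increase depends on how much the substitution destabilises the fold, but a modest rise is more plausible than an order of magnitude.

The small ribosomal subunit loads at the cap and scans through the UTR to the start codon. A stable quadruplex impedes this. Replacing a tetrad guanine with adenine disrupts its hydrogen bonding, so more subunits should reach the start codon and each transcript should yield more luciferase. Renilla comes from a separate plasmid without this UTR and corrects for transfection efficiency and cell number.

Firefly output also depends on the amount of its mRNA, which Renilla does not report. Could that overturn the prediction? The mutant transcript would have to fall by enough to cancel its translational gain. The constructs share their promoter, coding sequence and polyadenylation signal and differ at one base, so there is little reason to expect that. Weakening the corresponding DNA quadruplex would, if anything, probably ease transcription and push in the same direction. RT-qPCR on DNase-treated RNA would be the way to assign an exact share of the rise to translation, but the expected ranking does not depend on it.

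We will subtract the blanks, average the triplicate ratios and express mutant relative to wild type within each run. Across the three independent runs, that value should lie above 1.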